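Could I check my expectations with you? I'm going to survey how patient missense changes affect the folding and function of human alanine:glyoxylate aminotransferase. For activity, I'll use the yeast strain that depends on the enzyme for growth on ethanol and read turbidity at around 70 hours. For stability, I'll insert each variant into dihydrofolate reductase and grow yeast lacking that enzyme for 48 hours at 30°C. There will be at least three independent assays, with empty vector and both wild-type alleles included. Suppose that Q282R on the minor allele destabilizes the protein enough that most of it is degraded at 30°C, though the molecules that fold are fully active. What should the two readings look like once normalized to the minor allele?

The obvious reading is that both values fall well below the minor allele's 1.0. Degradation takes the fused dihydrofolate reductase with it, and leaves little aminotransferase to support growth on ethanol, however active the survivors are. Could yeast mislead you by missing the peroxisomal trafficking defects seen in human cells? That would matter for a variant that stays abundant and active but goes to the wrong compartment. Yours is lost through instability, which yeast registers wherever the protein was headed. So the expectation holds: low stability and low activity, shifted towards empty vector, though probably somewhat above it. The two numbers needn't match, since growth isn't strictly proportional to enzyme level.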